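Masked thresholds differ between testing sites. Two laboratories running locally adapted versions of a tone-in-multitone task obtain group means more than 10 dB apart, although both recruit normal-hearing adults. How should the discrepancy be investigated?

Start by comparing the stimuli and procedures, because small local changes can shift informational masking by well over 10 dB. Exchange code and recorded waveforms, since written methods often omit the detail responsible.

The likeliest difference is in the masker: whether it is redrawn every interval or every trial, the protected gap around the target, the number and range of components, and any onset asynchrony. Check the range even if the gaps match. Confining a few tones, redrawn every burst, to about three octaves around the target can make it much harder to pick out, raising thresholds by roughly 20 dB where energy alone predicts only a few. Next comes level definition. Specifying masker level per component rather than overall makes a 10 dB difference with ten components. Measure target and masker separately at both sites on the appropriate coupler, and confirm that both report thresholds in the same units. Then compare practice, feedback, target cues, tracking rules and level limits.

Sampling also matters, as normal-hearing listeners can differ by tens of decibels on these tasks. Plot individual thresholds and put a confidence interval on the site difference, since a few highly susceptible listeners can move a small group's mean.

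The most decisive test is to run both versions at one site on about ten listeners, in counterbalanced order, including thresholds in quiet and in broadband noise. If the gap follows the version, swap settings one at a time. If it disappears, test a few of the same listeners at both sites to separate equipment from recruitment. Adopt one shared script and calibration procedure before pooling further data.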